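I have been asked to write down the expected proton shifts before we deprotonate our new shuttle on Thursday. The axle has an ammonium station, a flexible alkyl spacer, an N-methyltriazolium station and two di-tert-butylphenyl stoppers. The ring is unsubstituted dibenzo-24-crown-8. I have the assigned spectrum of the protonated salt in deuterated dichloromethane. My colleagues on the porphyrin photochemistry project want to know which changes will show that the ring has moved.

Is there any reason to depart from the standard predictions? The methyl signal can reverse direction when the crown carries a flexibly attached porphyrin. In that case the dication probably folds so that the porphyrin shields the empty triazolium, and losing the contact on deprotonation sends N–CH₃ downfield by roughly 0.6 ppm.

Our ring is plain dibenzo-24-crown-8, though. The spacer can bend, but there is no pendant porphyrin for it to bring against the triazolium. Ordinary shuttles are the right reference, and I will use them.

I therefore predict an upfield move for N–CH₃ as the crown arrives and its benzene rings shield the methyl. The triazolium C–H should move strongly downfield, and its neighboring CH₂ should also move downfield. The CH₂ groups on either side of the ammonium should go upfield as the proton and ring leave.

On Thursday I will add base, record the spectrum in the same solvent, and then add acid to see whether the starting spectrum returns. This job needs no conformer search.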